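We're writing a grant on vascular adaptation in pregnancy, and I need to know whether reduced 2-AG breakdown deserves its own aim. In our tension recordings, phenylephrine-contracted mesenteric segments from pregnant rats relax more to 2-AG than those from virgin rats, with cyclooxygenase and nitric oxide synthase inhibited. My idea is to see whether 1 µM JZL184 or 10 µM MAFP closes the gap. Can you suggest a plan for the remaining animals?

Use 300 nM JZL184 or 30 nM MAFP, given 40 minutes before 2-AG. Their covalent action builds enough over that interval to enhance the response. Your proposed concentrations risk relaxing the segments independently, which could close the gap for reasons unrelated to breakdown, even if you restored tension with phenylephrine.

Evidence for the precise limit is slim, and pregnancy might shift it. In both groups, first record contracted segments with only inhibitor or vehicle for as long as a curve lasts. Lower the shared concentration until tone matches vehicle, then test your hypothesis.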